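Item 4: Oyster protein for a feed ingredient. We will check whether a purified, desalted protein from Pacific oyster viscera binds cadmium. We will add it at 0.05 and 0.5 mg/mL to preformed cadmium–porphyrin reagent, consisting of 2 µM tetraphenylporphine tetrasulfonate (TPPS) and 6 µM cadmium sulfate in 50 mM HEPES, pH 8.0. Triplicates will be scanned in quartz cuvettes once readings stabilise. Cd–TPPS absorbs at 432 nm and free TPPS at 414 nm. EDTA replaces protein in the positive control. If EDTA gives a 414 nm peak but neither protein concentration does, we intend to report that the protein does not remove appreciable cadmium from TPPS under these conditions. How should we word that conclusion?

We would be resting this conclusion on a missing peak, so we need to know whether cadmium could leave the porphyrin without 414 nm appearing. EDTA shows that the reagent can give up its metal and that we can see the product in buffer. Waiting for stable readings makes slow exchange a lesser concern, and desalting should remove most small competing ligands.

We also have at least 4 µM cadmium beyond what the porphyrin can hold. The protein could bind some of that and barely disturb Cd–TPPS. That would undermine a claim that it cannot bind cadmium, but our statement concerns only removal from TPPS under these conditions, so it survives.

The harder question is whether released TPPS would still absorb at 414 nm with protein present. It has four negative charges and a large hydrophobic face, and binding to a protein can shift its band to the red or broaden it. For a protein of, say, 50 kDa, our higher dose is 10 µM, enough to capture all of it. We could then have extensive cadmium removal and no 414 nm peak. The EDTA cuvette contains no protein, so it cannot exclude this. Zinc carried through desalting on an oyster protein might also enter the vacated porphyrin and absorb near 421 nm.

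Our scans would show whether the 432 nm band survives, but we need to know that cadmium-free porphyrin looks different in the same protein. Mixing the two without cadmium gives us that reference.

Masking is a plausible but unproven risk, so let's include cadmium-free TPPS with protein at both concentrations, equally incubated. Only if those spectra are distinguishable from Cd–TPPS, and our test samples retain their 432 nm position and dilution-corrected height, can we confidently write: "At 0.05 and 0.5 mg/mL, the protein did not appreciably remove cadmium from TPPS (2 µM TPPS, 6 µM cadmium, pH 8.0)."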